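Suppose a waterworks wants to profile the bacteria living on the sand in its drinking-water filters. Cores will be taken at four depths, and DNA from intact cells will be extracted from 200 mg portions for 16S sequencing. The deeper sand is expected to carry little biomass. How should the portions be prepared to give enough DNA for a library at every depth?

Most people would rinse the sand and bead-beat all of it. But measured DNA equals the DNA present multiplied by the fraction recovered, and that fraction depends on preparation. For bacteria freshly added to soil, compost, sludge or sediment, separating cells first raises it on average.

For cells lysed alone, recovery is the fraction washed off multiplied by the fraction extracted afterwards. Separation therefore pays only if better extraction outweighs the cells left behind. Attached filter bacteria may resist washing, and laboratories get conflicting results anyway, so the balance must be measured.

Start from the sediment recipe. Mix 200 mg with 800 µL of 0.12 M Na2HPO4 (pH 8) and 50 mg of acid-washed polyvinylpolypyrrolidone for two 5-minute periods, with 3 minutes on ice between. Spin at 500×g for 10 minutes, and repeat twice with 400 µL. Pellet the pooled supernatants at 10,000×g for 30 minutes, spinning at 4 °C throughout.

Lyse triplicates as pellet alone, pellet plus sand, and washed whole sand. Quantify native 16S, diluting to check inhibition, and build the libraries with the highest-yielding preparation.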